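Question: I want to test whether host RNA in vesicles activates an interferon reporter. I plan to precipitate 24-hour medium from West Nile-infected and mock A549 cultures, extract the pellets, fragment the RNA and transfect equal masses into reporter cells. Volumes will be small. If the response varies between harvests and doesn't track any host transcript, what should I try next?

Best answer: Before changing the reporter, consider that you are naming the RNA's source from a sample collected wholesale. Whatever lies within a method's reach gets attributed to the intended object. An imaging example is the apparently tense rim shown by a membrane tension probe at a cell's edge: the high reading probably comes from adjacent, unattached membrane included in the same optical slice.

Your precipitate includes virions, so part of each infected dose is viral RNA. That could stimulate the reporter and vary between harvests, leading you to credit host cargo with activity it lacks.

To test this, use the fact that West Nile virions are less heat-stable than vesicles. Add RNase A at 1 U/mL to clarified, detergent-free medium, then incubate for an hour at 56°C. Don't rely on heat alone, which removes infectivity but leaves trace viral RNA. Spin at 3,000 × g for 15 minutes, precipitate the supernatant, drain well and lyse in strong denaturant. Do the same to mocks. Once viral RT-PCR is negative and you have confirmed that vesicles still contain RNA, repeat the transfection.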